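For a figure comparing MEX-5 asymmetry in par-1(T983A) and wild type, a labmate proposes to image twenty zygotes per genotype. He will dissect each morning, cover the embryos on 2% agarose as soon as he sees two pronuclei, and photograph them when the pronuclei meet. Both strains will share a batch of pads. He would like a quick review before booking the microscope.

I'd tell him, "That mutant can give uneven results when it's squashed, and sharing pads needn't cancel that. One suspicion is pressure during polarization, but I wouldn't rule out the early dissection. Mount both strains before and during migration, with and without spacers, and compare means and scatter at meeting. If the early ones differ, my first try would be letting them polarize inside the worm. Two pronuclei won't tell you they're old enough, so in that case keep only embryos already migrating or meeting when the coverslip goes down."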